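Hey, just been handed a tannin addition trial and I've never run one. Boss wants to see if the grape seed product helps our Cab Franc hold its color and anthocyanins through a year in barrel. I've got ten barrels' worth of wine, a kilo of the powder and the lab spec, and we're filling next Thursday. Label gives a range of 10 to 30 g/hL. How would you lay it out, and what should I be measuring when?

I'd run five untreated barrels against five at 20 g/hL, which is 45 g per 225 L barrel and 225 g in all. Any effect may be modest, so replication is worth more than extra doses. If your boss mainly wants to choose a rate, use four controls and three barrels each at 15 and 30 g/hL, accepting a less certain answer.

Blend all the wine in one tank first, ideally after malolactic fermentation. Pair barrels by cooper, age and toast, flip a coin to pick the treated one in each pair, and store them side by side. Dissolve each dose separately in about ten times its weight of warm water, or as the label directs, and add it during filling. Give controls the same water and stirring, and top everything with untreated wine.

Sample the tank on Thursday, then every barrel at one week and at 1, 3, 6, 9 and 12 months, before topping or sulfiting. Centrifuge the samples and measure the following:

- Read color density (A420 + A520 + A620) and hue (A420/A520) in a 1 mm cuvette.
- Measure bisulfite-resistant pigment by the modified Somers method. It is your best indicator of lasting color.
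- Measure anthocyanins by pH differential (AOAC 2005.02) as well as Somers. The Somers figure is a subtraction that leaves little once pigment polymerizes, and can vary 30 to 50% between matched new barrels after a year, enough to hide a modest effect in five pairs. The pH differential may vary less, so compare their spread across your controls.
- Measure tannin by methyl cellulose precipitation, at least at one week and twelve months. This needs 280 nm, so use Harbertson-Adams if your spec is visible only.
- Check pH and free SO2, keeping SO2 equal across barrels because it bleaches color.

Anthocyanins will fall in both groups, and a faster fall with tannin can mean they are becoming stable pigment. Report their difference with a confidence interval, and warn your boss that it may be inconclusive. Judge success on color density and resistant pigment at twelve months, which vary much less between barrels, using a paired t test on the five pairs, and taste blind too.

Before Thursday, practice the assays and taste bottles dosed at 0.1, 0.2 and 0.3 g/L, since seed tannin can make Cab Franc noticeably more drying.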